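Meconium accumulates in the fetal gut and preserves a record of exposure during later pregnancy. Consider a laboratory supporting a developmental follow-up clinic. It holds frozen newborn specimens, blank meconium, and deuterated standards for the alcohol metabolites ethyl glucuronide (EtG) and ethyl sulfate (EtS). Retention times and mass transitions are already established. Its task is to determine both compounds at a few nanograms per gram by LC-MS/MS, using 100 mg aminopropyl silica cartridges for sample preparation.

An eluent must be judged partly by what it leaves behind. Ammonia in methanol recovers both compounds but also releases meconium interferences, while 5% formic acid in methanol delivers impurities along with EtG. Ammonia in acetonitrile is more selective. It frees EtS and leaves EtG and the impurities bound, possibly through hydrophilic interactions. On a cartridge so treated, 1% formic acid in methanol removes the impurities, and 3% then releases EtG. This distinction is established only after the ammonia step.

Begin with fresh solutions, prepared by volume. Add deuterated standards to 200 mg meconium, homogenize in 0.5 mL methanol, add 1 mL acetonitrile and centrifuge. Skimping on acetonitrile lowers recovery considerably. Condition the cartridge with 1 mL each of methanol and 1% aqueous formic acid, in that order. Load the supernatant, discard a 1 mL methanol rinse, and apply vacuum for 3 minutes.

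Collect EtS in 1 mL of 5:95 ammonium hydroxide (25% stock)/**acetonitrile**. Pass 1 mL of **1% formic acid in methanol** and then 1 mL methanol through the bed, discarding both, and dry for another 3 minutes. Collect EtG in its own vial with 1 mL of **3% formic acid in methanol**.

The eluates are evaporated separately under nitrogen at 50 °C, because mixing them produces ammonium formate, which suppresses ionization. Their residues may be taken up together in 100 µL of 0.1% aqueous formic acid.

Matrix-matched calibration remains necessary, as matrix effects can exceed ±20%. Estimate them as 100 × (B/A − 1), where A is the solvent response and B is the response of blank extract spiked after cleanup.

These conditions rest on one laboratory's experience with one brand. Verify a new sorbent by assaying every fraction from spiked meconium, reducing the acid wash's strength or volume if EtG escapes. Polymeric exchangers and other matrices require separate optimization.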